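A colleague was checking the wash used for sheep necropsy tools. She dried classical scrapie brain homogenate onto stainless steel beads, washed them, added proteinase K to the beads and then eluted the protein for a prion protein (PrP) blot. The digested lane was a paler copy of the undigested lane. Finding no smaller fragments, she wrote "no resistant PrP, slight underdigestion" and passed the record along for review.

This blot does not support a negative call. When PrP is dried and digested on steel, resistant material can fade without making the familiar 6–8 kDa drop. She should repeat the run beside identically handled beads coated with uninfected sheep brain. If those show clear PrP before digestion and none afterward, while the scrapie beads keep their bands, the wash has left resistant PrP, shifted or not. If the uninfected beads retain signal, she should titrate the enzyme. The pattern is not established for sheep material, so she should also check it on water-treated beads.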